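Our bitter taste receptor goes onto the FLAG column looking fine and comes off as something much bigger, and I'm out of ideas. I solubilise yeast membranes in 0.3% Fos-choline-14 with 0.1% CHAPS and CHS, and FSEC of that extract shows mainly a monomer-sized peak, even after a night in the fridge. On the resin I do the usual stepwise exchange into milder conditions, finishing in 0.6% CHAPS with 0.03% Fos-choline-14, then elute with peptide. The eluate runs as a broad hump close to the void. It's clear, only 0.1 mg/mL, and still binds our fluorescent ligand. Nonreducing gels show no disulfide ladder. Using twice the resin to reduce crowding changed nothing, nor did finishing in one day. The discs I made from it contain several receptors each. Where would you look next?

I'd look at the final detergent mixture. You go from 3:1 Fos-choline to CHAPS to 1:20, and CHAPS-rich mixtures can let receptors cluster while still binding ligand. Those clusters would explain your discs. Keep Fos-choline-14 at least equal to CHAPS by weight. It supplies the micelles, so CHAPS can help preserve binding well below its own CMC of about 0.5%.

In order of likelihood:

1. The exchange itself causes association. Drop the taper, and wash, elute and run SEC in 0.1% Fos-choline-14 with 0.1% CHAPS. Your receptor's best balance may differ.
2. Washing removes CHS or stabilising yeast lipids. Keep CHS in every buffer, and try adding 0.05 mg/mL polar lipids.
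3. The peptide acidifies the elution buffer. Check the pH with peptide added.

For the quickest test, skip the resin. Dilute extract to match each wash composition and the equal mixture, leave it a few hours, and run FSEC alongside a control equally diluted in extraction buffer. If the hump appears, you have found the detergent threshold. If it doesn't, run small FLAG purifications in extraction buffer with and without lipid. Rescue by lipid points to delipidation, while failure of both points to capture or elution.

Check that recovered monomer binds ligand, because Fos-choline can also keep misfolded receptor dispersed. If it doesn't bind, hold Fos-choline constant and titrate CHAPS to find the lowest level that preserves monomer binding. Failing that, try exchanging into LMNG/CHS with ligand present.

For discs, use fresh monomer with about ten discs per receptor, then remove empties on FLAG. Excess scaffold is unlikely to separate existing clusters.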